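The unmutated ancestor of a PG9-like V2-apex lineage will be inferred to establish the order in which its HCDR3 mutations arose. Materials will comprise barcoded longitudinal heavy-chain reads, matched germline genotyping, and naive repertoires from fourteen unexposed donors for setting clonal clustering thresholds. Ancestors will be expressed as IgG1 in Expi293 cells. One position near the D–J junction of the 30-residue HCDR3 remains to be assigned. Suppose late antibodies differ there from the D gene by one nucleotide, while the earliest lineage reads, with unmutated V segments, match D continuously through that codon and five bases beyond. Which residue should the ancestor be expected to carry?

Near a D–J junction, a mismatch to germline can represent either an untemplated base added during recombination or a later somatic substitution. A 30-residue HCDR3 leaves ample room for untemplated sequence, so the position of the D boundary matters. Here the earliest reads match continuously through the codon and five bases further. Random addition would reproduce those five bases about once in a thousand trials, somewhat more often if they are GC-rich. Even such a coincidence would alter only the origin assigned to the codon, since the early cells would still carry it.

The late base could nevertheless be ancestral if the earliest sampled cells belonged to a side branch that had mutated towards the D sequence. Their V segments, however, show no changes across nearly 300 bases, suggesting a mutation load of at most about one percent per site. Even allowing for a hotspot, one specific substitution that happens to complete a germline match is improbable. Mature V2-apex antibodies commonly differ from germline at a tenth or more of their heavy-chain V nucleotides, making one later change entirely ordinary.

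Misidentified sequences are another possibility. Barcoding suppresses amplification and sequencing errors, which would scarcely produce the same base in independent molecules. Matched genotyping addresses an unrecognised D allele, and the early reads themselves agree with the assigned gene. Unrelated clones can share long D and J segments, but are unlikely also to share the V assignment, length and untemplated junctions. The fourteen naive repertoires provide a reasonable calibration against such accidental clustering.

Tyrosine sulfation matters for PG9-like loops and may be incomplete in Expi293 cells. It could influence measured binding, but has no bearing on which nucleotide the founding rearrangement contained, because the assignment rests on sequence and chronology.

The ancestor should therefore carry the D-encoded residue, with high confidence. That residue will be used in the expressed ancestor, and the late variant will be ordered among the lineage's subsequent somatic mutations.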